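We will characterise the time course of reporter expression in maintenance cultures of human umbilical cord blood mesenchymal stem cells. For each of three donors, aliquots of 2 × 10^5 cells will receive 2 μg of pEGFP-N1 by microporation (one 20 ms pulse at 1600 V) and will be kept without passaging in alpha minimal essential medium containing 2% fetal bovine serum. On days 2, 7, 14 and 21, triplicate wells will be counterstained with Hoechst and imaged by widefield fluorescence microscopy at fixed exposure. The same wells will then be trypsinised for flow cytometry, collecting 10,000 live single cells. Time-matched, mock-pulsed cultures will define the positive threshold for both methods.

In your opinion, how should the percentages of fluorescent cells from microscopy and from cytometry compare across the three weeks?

The two percentages should fall together from a high on day 2, with cytometry generally reading higher. Cytometry separates dim cells from autofluorescence better than fixed-exposure widefield imaging does, so agreement should be closest early, when cells are bright, and microscopy should miss a growing share of positives by days 14 and 21.

Low serum will slow plasmid dilution and may prolong expression relative to rapidly dividing cultures. However, maintenance cultures are the stated subject, and both methods read the same wells, so this does not distort the comparison. Time-matched mock controls also allow for autofluorescence rising with culture age. The design is suitable as written.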